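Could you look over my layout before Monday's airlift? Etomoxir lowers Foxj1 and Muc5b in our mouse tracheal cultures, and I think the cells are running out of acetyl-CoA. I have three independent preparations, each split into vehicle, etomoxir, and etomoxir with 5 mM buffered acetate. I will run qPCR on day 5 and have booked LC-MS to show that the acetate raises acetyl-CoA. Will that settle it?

Every insert receiving acetate also receives etomoxir, so you cannot see what acetate does by itself. Buffered acetate or citrate at 5 mM can shut down airway differentiation, perhaps through feedback on fatty acid oxidation. Your LC-MS could show replenishment while that effect conceals a rescue.

Add an acetate-only group to each preparation, balance sodium, and save day 0 RNA. Postpone the LC-MS. From mean log expression, divide the acetate-only advantage over etomoxir by the vehicle advantage over etomoxir. That is roughly the largest fraction you could rescue. If acetate lowers it appreciably, titrate down, and rebook after repeating at a harmless dose, should you find one.

On spare inserts without etomoxir, restrict cytosolic acetyl-CoA from airlift. Use 2 mM benzenetricarboxylate for SLC25A1 and, separately, 60 µM SB204990 for ATP citrate lyase, treating both doses as unvalidated. Count ciliated cells around day 10. Blocking this route can reduce their number, but experience varies across labs, so check that histone acetylation falls in yours. Try knockdown or BMS-303141 before calling it negative.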